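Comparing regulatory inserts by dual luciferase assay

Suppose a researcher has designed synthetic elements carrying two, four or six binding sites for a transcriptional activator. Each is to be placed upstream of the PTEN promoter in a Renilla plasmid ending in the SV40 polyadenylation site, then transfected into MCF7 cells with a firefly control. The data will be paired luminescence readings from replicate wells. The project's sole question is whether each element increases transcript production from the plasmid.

The right 3′ end for a reporter depends on the conclusion it must support. An SV40-only assay is insufficient for declaring an enhancer inactive at a gene with alternative 3′UTRs. In MCF7 cells, with the PTEN or NUDT21 promoter, an enhancer can increase output from a weak proximal polyadenylation site while SV40 output is unchanged or reduced. A verdict of inactivity therefore requires testing both sites, along with endogenous isoforms in resting and activated cells.

Here the researcher is asking only about transcript production, and the SV40 site is the correct choice. Because it is strong, it minimizes differences in processing between constructs. A weak site could mix such differences into the signal and make the answer harder to interpret.

Begin with a promoter-only plasmid and make one derivative for each element, leaving everything else identical. Seed the cells in 24-well plates. Transfect equimolar amounts of reporter, calculating the mass per well as 400 ng multiplied by the plasmid length and divided by 5,000 bp. A 5,250 bp construct thus requires 420 ng. Add 100 ng of firefly plasmid to each transfection, and leave some wells untransfected to measure background.

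After 24 hours, lyse the cells and measure both enzymes. Subtract background, calculate Renilla divided by firefly for each well, and average the replicates. The fold change is the average for an element divided by the average for the promoter alone. Repeat the transfection on separate days to estimate the variation.

An element whose fold change exceeds one by more than that variation is scored as raising production under these conditions. The others are scored as giving no detectable increase. Since this is all the project asks, the researcher should build the SV40 series as designed.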